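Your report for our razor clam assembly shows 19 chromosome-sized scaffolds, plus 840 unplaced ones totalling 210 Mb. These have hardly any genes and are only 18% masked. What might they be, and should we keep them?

They are most likely satellite arrays that the masking missed, possibly mixed with contaminants or alternative haplotypes. Long arrays can escape both RepeatModeler and RepeatMasker, which mainly target interspersed and short simple repeats. Keep the scaffolds for now, and check in this order:

1. Run TRF (maximum period 2000) or TRASH on a copy of the whole assembly with interspersed repeats hardmasked, and merge the hits into the softmask and repeat total. Scaffolds dominated by tandem arrays should be kept as unplaced.
2. Run FCS-GX and plot GC against read depth. Remove confirmed contaminants, which can look gene-poor in a eukaryotic annotation.
3. Align them to the 19 chromosomes. Long matches at half depth suggest haplotigs, which purge_dups can move to a separate file. These are common in clams, but usually carry genes.

Retain anything unexplained that has read support, including in your mapping reference, so its reads don't pile up elsewhere.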